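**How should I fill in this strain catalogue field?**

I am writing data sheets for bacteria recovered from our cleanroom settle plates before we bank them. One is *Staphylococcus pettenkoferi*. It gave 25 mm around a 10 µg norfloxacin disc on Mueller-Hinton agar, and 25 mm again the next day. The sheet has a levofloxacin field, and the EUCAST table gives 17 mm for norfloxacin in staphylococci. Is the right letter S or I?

**Best answer:** Leave it blank until you have a levofloxacin minimum inhibitory concentration. Passing would ordinarily mean I, but *S. pettenkoferi* tends to give around 36 mm. From that starting point, resistant strains can drop to 22–25 mm without approaching the genus cutoff. Repeating the disc only confirms that your zone is small for the species. Evidence here is limited, and your strain may not be resistant, so run broth microdilution. With EUCAST version 15, enter R above 1 mg/L, or I above 0.001 and up to 1 mg/L.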